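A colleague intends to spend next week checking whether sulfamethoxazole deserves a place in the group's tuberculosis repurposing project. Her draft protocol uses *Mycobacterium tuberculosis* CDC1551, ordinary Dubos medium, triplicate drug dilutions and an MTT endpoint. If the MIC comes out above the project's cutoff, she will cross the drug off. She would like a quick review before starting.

Add a vitamin B12 comparison and a second strain before applying that cutoff. CDC1551 is naturally defective in MetH, the methionine synthase that needs B12. It is somewhat more susceptible to sulfamethoxazole even without the vitamin, and much more so with it. The draft could therefore discard a drug that works on this isolate within macrophages.

The second strain should have intact MetH, ideally a complemented derivative. With abundant B12, defective strains can be over a hundredfold more susceptible than intact ones, so supplementing CDC1551 alone invites the opposite mistake.

For each strain, she should compare Dubos alone, Dubos with 1 µM B12, and Dubos with B12 and 1 mM methionine, which measures rescue. Wells receive 10,000 cells and are read after seven days at 37°C, provided the matching drug-free wells have grown. If 1 µM has no effect, she should try 0.3 mM.

A fourfold or larger decrease calls for reporting both MICs and checking both strains in macrophages. Until this comparison is finished, the drug should stay in the project.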